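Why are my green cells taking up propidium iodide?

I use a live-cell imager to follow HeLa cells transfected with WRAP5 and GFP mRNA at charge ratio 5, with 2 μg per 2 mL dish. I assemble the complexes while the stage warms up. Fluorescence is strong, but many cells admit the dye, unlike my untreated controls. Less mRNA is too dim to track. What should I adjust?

Your complexes are only minutes old when they reach the cells. At this dose, fresh WRAP5 particles can damage membranes, possibly through free peptide, whereas stored ones tend to be gentler and still express well. Assemble a batch and keep it, already mixed, at 4 °C for 30–90 days. Then image it alongside a fresh batch with identical doses and exposure settings. Switch if fewer cells admit dye and GFP remains trackable. That check matters because the evidence is limited and rests on enzyme leakage, so your improvement may differ in size.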